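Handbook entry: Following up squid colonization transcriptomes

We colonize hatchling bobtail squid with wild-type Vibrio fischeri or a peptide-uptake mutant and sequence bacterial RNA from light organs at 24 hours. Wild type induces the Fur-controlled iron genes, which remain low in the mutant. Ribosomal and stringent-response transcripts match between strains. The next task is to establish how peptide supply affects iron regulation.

First establish whether the mutant can induce anything. Quiescent cells miss whatever wild type switches on, yet their housekeeping transcripts can look normal because sequencing measures proportions rather than synthesis.

1. Give both strains anhydrotetracycline-inducible GFP and verify induction in culture. Constitutive GFP is unsuitable because old protein lingers.
2. Pulse separate animals soon after colonization and at 24 hours, including vehicle controls. Use the shortest pulse that distinguishes wild type from vehicle. The early group establishes delivery and reporter function.
3. Count all bacteria with an independent label. Per replicate, divide cells above the vehicle threshold by total cells. Compare with time-matched wild type, since responders may be scarce.
4. Plate parallel homogenates, because dead cells are also dark.
5. Interpret an early response lost in viable mutants as quiescence. A preserved response justifies studying Fur or local conditions. Unresponsive wild type makes the test uninformative.

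The precedent is one species in cultured macrophages, so quiescence in squid needs this test. Meanwhile, record only reduced iron-regulon expression.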